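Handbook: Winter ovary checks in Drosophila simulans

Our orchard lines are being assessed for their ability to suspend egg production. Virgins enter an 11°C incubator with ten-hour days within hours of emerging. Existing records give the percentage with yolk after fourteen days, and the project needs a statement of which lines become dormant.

Calling a line nondormant from day fourteen could miss an arrest that comes later. In D. melanogaster, roughly half of females can carry yolk at one to two weeks, few near three, and half again by six to nine, all without warming. That curve rests on limited evidence and may differ in D. simulans, so establish it here.

1. Dissect each line at weeks 0, 1, 2, 3, 4, 6 and 9. This matters most, because one date cannot locate a temporary arrest.
2. Take at least four independent vials of ten per date. Even forty females leave a 95% margin of about 15 points near 50%, before vial variation.
3. Score any chamber at stage 8 or beyond as positive. Record the highest stage and degeneration too, since a single chamber decides the score.
4. Check newly emerged females and week-old females kept at 25°C, which provide negative and positive scoring references.
5. Rewarm a spare group from the apparent minimum and look for mature eggs, because dormancy should be reversible.
6. Report when each line reaches its minimum and how long it stays low, since lines may differ in both.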